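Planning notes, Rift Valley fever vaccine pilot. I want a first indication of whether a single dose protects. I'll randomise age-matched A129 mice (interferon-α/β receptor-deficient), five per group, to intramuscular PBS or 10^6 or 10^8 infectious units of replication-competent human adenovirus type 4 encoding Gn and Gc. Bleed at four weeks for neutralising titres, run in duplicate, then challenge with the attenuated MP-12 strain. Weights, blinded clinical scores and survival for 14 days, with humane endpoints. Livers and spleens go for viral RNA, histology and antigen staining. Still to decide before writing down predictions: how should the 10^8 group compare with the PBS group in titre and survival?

If this pilot misled you despite tidy duplicates and a well-behaved PBS group, the first unseen step I would examine is antigen expression. Human adenoviruses replicate poorly in mice, so a good vaccine might conceivably look inert. However, the restriction mainly affects production of new virus after entry. Ad4 can still enter mouse cells and express an insert, behaving much like a single-round vector. Expression would have to be very poor for 10^8 infectious units to prime nothing, and the lack of amplification is more likely to matter at 10^6. These mice also make good antibody responses, and absent type I interferon signalling may prolong expression.

A second possibility is that an attenuated challenge leaves everyone alive, hiding any benefit. That would be a real concern in normal mice, but control of MP-12 depends heavily on type I interferon, and it can cause lethal disease in receptor-deficient animals. Your PBS group would also expose that failure directly.

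What PBS cannot reveal is nonspecific protection from the vector itself. To explain a large survival difference, innate stimulation would have to hold off a lethal infection four weeks later without type I interferon signalling. That is unlikely, and it would not generate Rift Valley fever neutralising antibody, so an empty-vector group can wait for the follow-up.

I would predict clear neutralising titres in the 10^8 group, with PBS sera at or below the detection limit. Most or all high-dose mice should survive with little weight loss, while most or all controls reach humane endpoints, with more viral RNA, antigen and damage in liver and spleen, bearing in mind that their tissues will be collected earlier. The 10^6 group will probably respond less strongly or consistently. That would be a sound first indication of single-dose protection against MP-12 in this model.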